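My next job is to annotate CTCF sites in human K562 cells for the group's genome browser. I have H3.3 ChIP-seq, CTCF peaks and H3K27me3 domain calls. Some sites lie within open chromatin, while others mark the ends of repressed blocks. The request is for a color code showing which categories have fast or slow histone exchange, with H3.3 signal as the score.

One scale could color a whole category backward. Drosophila cells show how: low-salt H3.3 accompanies increased histone replacement at GAF sites, but locally decreased replacement where dCTCF borders H3K27me3. Whether human cells do likewise isn't something those fly averages can settle. For now, I'll name the track "H3.3 enrichment." Before assigning speeds, I'll request metabolic histone labeling and nucleosome occupancy in K562, keep border and non-border CTCF sites apart, and score each category by its occupancy-adjusted labeling against flanking chromatin. Wherever the two signals disagree, labeling will determine the color.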